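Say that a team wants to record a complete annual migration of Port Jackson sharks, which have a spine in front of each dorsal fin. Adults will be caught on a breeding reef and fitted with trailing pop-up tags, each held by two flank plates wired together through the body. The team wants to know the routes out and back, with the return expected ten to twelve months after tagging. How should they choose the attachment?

Most people would first wire the plates through the muscle behind the first dorsal fin, out of the spine's way. To judge that choice, consider what sets the length of a record:

Usable duration = the shorter of programmed duration and attachment life.

Recording the return thus requires an attachment life of up to twelve months. Wires through muscle alone can work out, and in spurdog most tags at that site can be expected to go after some six to seven months. If that happened here, the homeward route would be missing. Forward plates can last a year on female spurdog over a metre long, but whether either result carries over to this species is unknown.

It follows that the team should run a pilot, with the forward placement as the first candidate. They should examine a carcass of similar size for cartilage at the base of the first dorsal spine and a path clear of the vertebral column. If the anatomy allows, the front wire goes through that cartilage and the second through the muscle behind.

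If tags surface early and are recovered with plates and wire intact, the team should review the wire path and set release ahead of those losses. If they hold to term, it should proceed with the full deployment.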